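Anyone tracing brain pathways would naturally assume that distant targets light up last. But put a tiny dose of manganese into mouse cortex, and even the brainstem can brighten on MRI within hours. By tomorrow it has dimmed, probably because the supply dwindles while removal continues.

Stem cell screeners are tempted to wait as well, allowing days for differentiation. Yet their strongest factors work within one day, and the affected cells then lose ground to faster-growing neighbours. In both fields, the time allowed for a signal to develop is time in which it gets lost.

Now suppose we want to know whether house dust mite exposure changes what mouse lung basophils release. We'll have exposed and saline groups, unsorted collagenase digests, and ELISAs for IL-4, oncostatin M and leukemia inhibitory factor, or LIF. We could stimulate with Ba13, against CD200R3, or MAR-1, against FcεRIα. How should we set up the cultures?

Once more, we start a process and must choose when to look. Adding antibody is our injection, and taking supernatant is our scan or harvest. Wait until tomorrow, and a group difference in a fleeting cytokine could escape us. Here that cytokine happens to be LIF, which can be up at 3 hours but not at 24. We don't know why.

Nor do we know why Ba13, at 1 µg/mL, can leave all three cytokines flat. No analogy would tell you that.

So choose MAR-1 at 1 µg/mL, on a million unprimed cells per well, and collect at 3 hours, while background is lower. Count basophils and give each group isotype wells, since mite exposure can raise basal oncostatin M. Other labs get mixed results, so check both antibodies at both times before committing your cohort.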